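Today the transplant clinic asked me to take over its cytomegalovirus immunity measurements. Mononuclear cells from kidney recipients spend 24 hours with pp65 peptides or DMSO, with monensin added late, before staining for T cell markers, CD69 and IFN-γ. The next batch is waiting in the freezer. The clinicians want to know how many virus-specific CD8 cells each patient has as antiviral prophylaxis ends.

I could overstate their immunity this way. Given a day, IFN-γ from specific cells can set off MAIT, γδ and NK cells, potentially making them the main producers. They gain CD69 and stay quiet in DMSO, so neither safeguard helps me.

I will either stop at about eight hours or take live CD3+ singlets and drop TCRγδ+ and Vα7.2+CD161-high cells before gating CD4 and CD8, then subtract matching background. Because I am extrapolating from spike peptides, I will check pp65 at both durations, with and without those exclusions.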